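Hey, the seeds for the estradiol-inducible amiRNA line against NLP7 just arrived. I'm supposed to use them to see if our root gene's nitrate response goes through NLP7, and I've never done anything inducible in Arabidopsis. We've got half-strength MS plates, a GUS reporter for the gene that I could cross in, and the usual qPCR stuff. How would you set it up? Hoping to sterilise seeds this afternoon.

I'd grow the seedlings without nitrate, knock down NLP7, then give a short nitrate pulse and run qPCR. Your half-strength MS contains about 20 mM nitrate, which would mask the response.

1. Sterilise today, including wild type, and stratify for two to three days at 4°C. Check that the line is homozygous.
2. Grow vertically on mesh for seven days on nitrogen-free MS with 2.5 mM ammonium succinate, 0.5% sucrose and MES, pH 5.7.
3. Move the mesh to the same medium with 10 µM β-estradiol or matched DMSO, treating wild type too. Use a 20 mM stock, added once the agar has cooled.
4. Pilot 24, 48 and 72 hours of induction, aiming for at least 70% less NLP7 RNA. Allow another day for protein turnover.
5. Keeping estradiol or DMSO present, give 5 mM KNO3 or KCl. Harvest roots at 30 and 120 minutes, using three or four plates per condition.
6. Measure your gene, NLP7, a reference such as PP2AA3, and NIA1 and NIR1 as positive controls.

Weaker nitrate induction only in the induced line supports NLP7 dependence, though NLP6 can sustain a partial response. If knockdown is poor, germinate on estradiol or use nlp7-1. Save the GUS cross for locating expression, since it takes generations and GUS is too stable to track rapid changes.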